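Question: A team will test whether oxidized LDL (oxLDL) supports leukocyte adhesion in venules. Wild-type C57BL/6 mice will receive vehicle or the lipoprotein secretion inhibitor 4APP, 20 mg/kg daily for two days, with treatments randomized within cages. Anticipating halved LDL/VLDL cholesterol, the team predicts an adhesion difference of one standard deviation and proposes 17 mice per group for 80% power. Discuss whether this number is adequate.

Model answer: Cage effects commonly undermine such calculations, but randomizing within cages keeps them from being confounded with treatment. More important is that the effect size is borrowed from a change in a parent substance, although the proposed agent is its derivative. This assumes a fixed ratio between them. If treatment raises that ratio, the groups may scarcely differ in exposure, and replication cannot recover a contrast that was never created.

Here, total oxLDL is approximately LDL concentration multiplied by oxidation per unit of LDL. Brief 4APP treatment in wild types can bring the first to 0.5 of vehicle and the second to almost 2. This unexplained offset rests on slender evidence, and its consequences for adhesion are untested. Nevertheless, the expected oxLDL exposure is about 100% of vehicle. An apparently well-powered negative result could lead the team to discard a correct hypothesis.

No group size can be justified from cholesterol, so a pilot must first establish a fall in oxLDL per mL. Plasma should receive EDTA and antioxidants immediately, and equal volumes should be assayed with the oxidized-phospholipid antibody E06 against native and oxidized LDL standards. The fall must exceed a cutoff based on assay precision and variation among vehicle animals. Failing that, the team should also reduce oxidation, using mice without the oxidase Nox2 and comparing drug with vehicle within each genotype. Animal numbers should then be recalculated from the oxLDL reduction actually achieved.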